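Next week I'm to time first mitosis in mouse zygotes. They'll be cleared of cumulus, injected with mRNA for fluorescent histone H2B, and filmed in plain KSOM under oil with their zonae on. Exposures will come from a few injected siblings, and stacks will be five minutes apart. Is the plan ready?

Imaging cells inside their coat makes me pause, since even a porous covering can't be assumed harmless to staining. With SPY555-DNA and SPY620-Actin, intact mouse zygotes are reportedly much dimmer than those stripped with acid Tyrode's, and the reason is unknown.

Whatever the explanation, that effect concerns dye supplied in the medium, and my medium contains none. The pipette delivers the mRNA past the zona, and the embryo makes its own fluorescent protein. There is no staining step for removal to improve.

I'll go ahead as written: inject, allow time for expression, set the exposure on the siblings, and film with the zonae on.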